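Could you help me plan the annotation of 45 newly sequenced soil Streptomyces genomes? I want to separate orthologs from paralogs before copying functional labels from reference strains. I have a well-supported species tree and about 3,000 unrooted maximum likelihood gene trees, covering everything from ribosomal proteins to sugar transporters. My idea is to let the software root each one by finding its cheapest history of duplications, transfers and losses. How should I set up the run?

Change the transfer cost before you start, and plan a second route for the mobile families. A misplaced root can change which nodes count as duplications, and therefore which genes inherit a label.

1. Set loss to 1, duplication to 2 and transfer to 5. The usual transfer cost of 3 gives less accurate roots in simulated prokaryotic families. Dearer transfer helps even when transfer is very frequent, so do not lower the cost for your transporters.

2. Keep those reconciliation roots for families with few events. Your trees will contain errors, but error alone is no reason to switch. At low simulated event rates, reconciliation at these costs still beats rooting from branch lengths on error-rich trees.

3. Root families with moderate or heavy transfer by minimal ancestor deviation (MAD). It takes a tree with branch lengths and picks the root that departs least from a molecular clock. Heavy transfer drives reconciliation roots toward the tips, and in real transfer-rich bacterial families a cost of 5 reduces that skew only slightly. Moderate transfer belongs here too because your trees were reconstructed from sequences.

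4. If you cannot tell how much transfer you have, take the families present in most of the genomes and root them both ways. Pick a deepest species split that you trust, that is reasonably balanced and that transfers rarely cross. Compare how often each method recovers it. If reconciliation puts roots near the tips where MAD finds that split, the problem probably affects your data.

Reconciliation's advantage comes from simulations with a correct species tree and is not established for real families, while MAD worsens as lineages depart from a clock. For this annotation, call orthologs from the 1/2/5 roots in the quiet families and from the MAD roots in the mobile ones.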